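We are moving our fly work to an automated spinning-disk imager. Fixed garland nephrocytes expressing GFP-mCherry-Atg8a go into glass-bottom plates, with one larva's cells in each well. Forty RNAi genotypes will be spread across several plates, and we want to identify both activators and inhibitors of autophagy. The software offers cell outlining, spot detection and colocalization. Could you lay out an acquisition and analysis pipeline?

Use cell outlining and switch spot detection off. Your output should be whole-cell GFP, with a loss scored as a gain in autophagy. On any microscope, the difficulty is that these cells appear to break down the reporter before it marks large autophagosomes. Spot detection may miss the most active cells as they fade, while uneven mCherry undermines colocalization and color ratios.

1. Standardize expression by using one driver, one rearing temperature and equal numbers of UAS constructs.
2. Put neutral, Tor RNAi and Atg5 RNAi controls on every plate. Tsc1 RNAi adds an indirect block.
3. Start with five to ten larvae per genotype, adjusting once you know your controls' effect sizes.
4. Find settings at which the faintest controls exceed background and the brightest do not saturate. Lock them and disable automatic exposure.
5. Outline complete cells in a consistent plane. Inspect the masks against transmitted light so that faint cells are not lost.
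6. Export mean GFP for each cell and subtract background.
7. Average within each well by a single rule, such as taking the three brightest representative cells.
8. Compute relative GFP = well mean / mean of that plate's neutral control wells.
9. Check that Tor falls below one and that Atg5 and Tsc1 lie above it. Experience elsewhere is mixed, and support is thinnest for the Atg5 response, so withhold calls if your controls fail.
10. Compare each genotype with the control, counting each larva once. Low values suggest that the knockdown enhances autophagy, and high values suggest that it impairs it.
11. Follow up important hits, since cell size and protein synthesis also affect this relative index. Look for autophagic vesicles by electron microscopy, using Nile Red staining to help exclude lipid droplets. Expanded Rab7 vesicles are supportive but nonspecific. Finally, test whether plain GFP holds steady and whether Atg5 co-knockdown brightens the dim hits.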